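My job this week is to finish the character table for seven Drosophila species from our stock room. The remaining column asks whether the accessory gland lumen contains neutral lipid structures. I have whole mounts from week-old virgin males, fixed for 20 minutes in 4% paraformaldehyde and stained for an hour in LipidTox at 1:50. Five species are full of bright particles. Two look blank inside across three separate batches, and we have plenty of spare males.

I need to puncture glands from the two blank species and restain them. Their walls might shut out dye in every batch, however well the other five stain, so both stay unknown meanwhile.

I'll pierce a bright species too as a handling control, confirm that the contents haven't escaped, and image by the tear. If particles now take up LipidTox, I'll write present. I'll write absent only if exposed secretion is negative with both LipidTox and LysoTracker Deep Red, and differential interference contrast shows nothing like the particles in the others.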